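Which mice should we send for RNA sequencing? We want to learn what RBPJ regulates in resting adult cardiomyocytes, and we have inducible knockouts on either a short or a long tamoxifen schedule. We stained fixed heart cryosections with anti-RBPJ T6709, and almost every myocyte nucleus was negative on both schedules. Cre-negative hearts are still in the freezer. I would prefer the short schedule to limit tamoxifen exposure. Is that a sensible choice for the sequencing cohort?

**Best answer:** Choosing the mildest schedule that gives negative nuclei is normal practice, but your stain could give that result with no deletion at all. T6709 appears to detect RBPJ in its Notch-activated state and barely stains unstressed adult heart. You might sequence poorly deleted tissue and wrongly conclude that RBPJ regulates very little.

Measure protein loss again before choosing.

1. Switch to an antibody against total RBPJ, such as rabbit monoclonal D10A4 from Cell Signaling. This change matters most. Section your Cre-negative hearts alongside both treatment groups.
2. Identify myocytes with mouse anti-α-actinin, and use wheat germ agglutinin and DAPI to assign their nuclei.
3. Pilot your cryosections with and without heat retrieval. If you move to paraformaldehyde-fixed paraffin sections, retrieve at pH 9.
4. Block in 5% BSA, then apply the primaries overnight at 4°C. Try D10A4 at 1:300, diluting toward 1:2,000 if you use amplification.
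5. Give fluorescent or peroxidase-linked secondaries one hour at room temperature, and adopt the condition with the best contrast between control and knockout myocyte nuclei.
6. Require clear nuclei and weak cytoplasmic staining in controls, with non-myocytes still positive in knockouts.
7. For each schedule, compute loss as 1 − (fraction of myocyte nuclei positive in knockouts ÷ fraction positive in controls).

Take the short schedule if its loss is high, consistent across animals and comparable to that of the long one. If only the long schedule deletes well, use that.

Findings with these clones are mixed across labs, and the distinction rests largely on qualitative chromogenic work, so test it on your cryosections. Stain adjacent Cre-negative sections with each clone, including injured heart as a positive control for T6709. If only D10A4 stains the resting control, your original negatives cannot tell you which schedule worked.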